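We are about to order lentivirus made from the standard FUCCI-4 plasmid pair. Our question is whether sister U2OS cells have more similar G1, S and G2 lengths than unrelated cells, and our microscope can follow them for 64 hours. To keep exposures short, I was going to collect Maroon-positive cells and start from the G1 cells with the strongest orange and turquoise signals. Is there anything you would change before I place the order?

Hold the order until you have removed H1-Maroon1. Stable lentiviral expression of this histone fusion can hinder U2OS growth, and sisters sharing that burden could look alike for an artificial reason. Support for the growth effect is limited, but Cdt1, Geminin and SLBP already resolve your three phases.

Check the SLBP plasmid map, excise the fusion with EcoRI, religate the purified backbone and sequence across the join. Since the remaining colors all oscillate, add neomycin resistance to that vector and hygromycin resistance to its partner. Package them separately and select with both drugs.

Change your gate as well. Geminin-low cells with the strongest orange Cdt1 and turquoise SLBP have often left the cycle, so they may never give you sisters. Wait at least 48 hours after passaging, then take G1 cells with modest orange and moderate turquoise. Place the upper limit by staining a parallel dish, where arrested cells show little Ki67 and abundant p21.

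Finally, compare doubling time with unmodified U2OS and run a 64-hour trial movie.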